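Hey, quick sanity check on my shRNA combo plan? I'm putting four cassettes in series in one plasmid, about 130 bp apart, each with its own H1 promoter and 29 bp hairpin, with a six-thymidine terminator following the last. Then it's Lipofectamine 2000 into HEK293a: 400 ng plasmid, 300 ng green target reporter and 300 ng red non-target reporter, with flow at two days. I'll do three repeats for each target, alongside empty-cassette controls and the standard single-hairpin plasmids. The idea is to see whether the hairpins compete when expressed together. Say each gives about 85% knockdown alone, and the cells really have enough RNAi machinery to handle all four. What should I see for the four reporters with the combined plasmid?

I'll follow an RNA polymerase III molecule starting at the first H1 promoter. It copies hairpin one and keeps going until it meets a run of thymidines. In a standard single-hairpin plasmid, that comes immediately, releasing a hairpin with the short 3′ overhang that Exportin-5 and Dicer recognise. As you describe the combined plasmid, the only terminator follows hairpin four. The polymerase therefore continues through the downstream promoters and hairpins, as do those starting at promoters two and three.

The first three hairpins thus emerge within RNAs hundreds of nucleotides long, without the ends needed for efficient export and dicing. Drosha or other nucleases might release some, but these aren't designed microRNA scaffolds, so I wouldn't count on much rescue. A chance thymidine run downstream would still leave an unsuitable tail. Only promoter four makes a normal shRNA, and spare RNAi machinery doesn't correct that.

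I also wonder whether promoters this close would hinder one another. H1 is compact, and properly terminated cassettes can work in tandem, so I would expect spacing alone to have a modest effect. Here, though, polymerases reading through the fourth promoter could reduce its output somewhat.

I would expect strong knockdown of the fourth reporter, near or somewhat below 85%, and much weaker or absent knockdown of the first three, with red largely unchanged. That could look like competition, but it would come from faulty transcripts. Put six thymidines directly after every hairpin before running the comparison, and match each against a construct with that hairpin in the same position and the other cassettes empty but terminated. With that fix and enough machinery, all four should approach their individual 85%.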